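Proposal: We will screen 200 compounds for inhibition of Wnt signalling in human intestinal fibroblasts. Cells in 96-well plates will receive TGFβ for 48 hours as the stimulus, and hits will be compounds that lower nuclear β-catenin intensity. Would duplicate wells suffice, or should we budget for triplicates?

Review: Before counting wells, ask what else feeds your score. A measure with two inputs credits either one to the property it is named after. In learning experiments, choosing the poorer option is scored as exploration, yet after rewards switch, mere habit produces that choice.

Your second input is overall β-catenin abundance, so you could collect "Wnt inhibitors" from cells whose pathway was never activated.

TGFβ can raise β-catenin throughout fibroblasts, nuclei included, without inducing canonical transcription. Laboratories disagree, so pilot the stimulus first. Add a whole-cell stain, subtract secondary-only backgrounds, and divide nuclear by cytoplasmic intensity per cell. APC knockdown should raise this ratio. If TGFβ raises neither the ratio nor AXIN2 expression, change the stimulus, then choose replication from the pilot's variability.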